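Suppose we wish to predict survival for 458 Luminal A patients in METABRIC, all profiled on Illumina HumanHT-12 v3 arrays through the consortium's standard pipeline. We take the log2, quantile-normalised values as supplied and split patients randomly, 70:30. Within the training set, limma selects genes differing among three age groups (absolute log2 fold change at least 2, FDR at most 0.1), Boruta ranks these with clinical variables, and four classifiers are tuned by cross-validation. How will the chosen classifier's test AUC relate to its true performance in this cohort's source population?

The test AUC will be an approximately unbiased estimate of the classifier's true performance in that population, although any single split may land noticeably above or below the true value.

The reason is that every step that learns which features predict survival is confined to the training patients. The limma filter, Boruta ranking, tuning and choice among the four classifiers use about 321 people, leaving about 137 who played no part in those decisions. The winner's cross-validation score will probably be optimistic, because it was picked as the best of several and its genes were selected using the same training data. That optimism does not carry into the test set. The supplied normalisation did not use survival outcomes, so it gives the model no meaningful preview of the answers.

Could array batches be masquerading as biology and inflating the result? They would have to track survival and be strong enough to shape the selected features. Here, all samples share one platform and processing pipeline, and genes must differ at least fourfold between age groups. Residual batch effects would have to be both very large and closely aligned with age to pass that filter. Random splitting also gives training and test patients the same expected mix of batches, so any loss of accuracy from technical noise is already reflected in the test AUC. Batch variation is therefore no reason to discount the estimate for this population.

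Its precision is set by the size of the test set. With 137 patients, reasonably balanced outcomes and an AUC near 0.75, the standard error would be roughly 0.04 to 0.05, giving a 95% interval of roughly ±0.09. Fewer deaths would widen it. We should evaluate the chosen classifier once and report its test AUC, with a bootstrap or DeLong confidence interval, as our estimate of performance in the source population.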